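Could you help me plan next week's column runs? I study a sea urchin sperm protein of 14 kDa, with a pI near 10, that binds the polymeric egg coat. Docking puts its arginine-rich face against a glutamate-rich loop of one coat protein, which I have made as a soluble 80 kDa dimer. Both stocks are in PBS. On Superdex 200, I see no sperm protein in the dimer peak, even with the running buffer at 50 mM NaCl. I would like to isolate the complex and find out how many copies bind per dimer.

Go down to 5 mM NaCl before changing anything else. Your predicted interface depends on opposite charges, which salt shields from each other, and partners that let go on a column are soon separated. For contacts like this, 50 mM can be hopelessly high and even 10 mM may release most of the complex.

Begin by dialyzing both stocks thoroughly into 20 mM HEPES, 5 mM NaCl, pH 7.2, which will also be your incubation and column buffer. Just 3% PBS by volume would almost double the salt. If you alter the recipe, calculate I = ½Σcz², summing each ion's concentration times its squared charge. The HEPES adds around 7 mM, while equally concentrated phosphate would add more than 40 mM.

Next, mix in the sperm protein at about twice the molar concentration of coat subunits. Give it five minutes on ice and check for precipitation. Proteins that aggregate in this buffer will need a different assay.

Run each protein separately, then the mixture, and put the fractions on SDS-PAGE. You want the 14 kDa band to travel with the dimer. Free sperm protein may well cling to the Superdex, and you can afford that, but do not mistake its absence for binding. Retrieve it with a high-salt wash and restore the starting buffer completely between injections.

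Then work upward through 10, 20, 50 and 150 mM NaCl. My numbers trace back to a single pair of proteins, so yours could tolerate more.

Finally, verify the interaction without a column, since these conditions invite spurious binding. Start native mass spectrometry at about 5 mM ammonium acetate, because 20 mM may leave little to detect. Let the masses tell you the copy number, as a dimer need not carry two. Test a charge-neutralized loop by microscale thermophoresis in your running buffer with 0.05% Tween 20.

The intact coat might sustain binding through multiple contacts, but that idea and any role in fertilization need their own experiments.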